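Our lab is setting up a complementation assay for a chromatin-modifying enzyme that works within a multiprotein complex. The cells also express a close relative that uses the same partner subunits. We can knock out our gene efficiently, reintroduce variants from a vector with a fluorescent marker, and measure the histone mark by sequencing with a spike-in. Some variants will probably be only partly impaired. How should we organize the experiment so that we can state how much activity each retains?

The most important decision is to define 0% with knockout cells rescued by a catalytically dead version of your enzyme.

Removing an enzyme can allow its relative to accumulate, perhaps by occupying the vacated partners. EZH1 protein, for instance, can rise when EZH2 is lost and fall when either working or dead EZH2 is supplied. Empty-vector cells then seem to have a source of the mark that rescued cells lack. Using them as zero makes normally assembling variants look weaker than they are, and can push inactive ones below zero.

1. Make the dead construct with an active-site substitution away from binding surfaces.
2. Run wild-type, dead, variant and empty-vector arms side by side in bulk knockout cells, together with a control-guide arm.
3. Sort on the marker for matched, near-endogenous expression. A reasonable starting schedule is to deliver guide and rescue together, sort on day 7 and harvest on day 14.
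4. Test every construct, including the dead one, by western blot and co-immunoprecipitation. Blot the relative in all arms, looking for similar levels among the rescues.
5. Measure S, the spike-in-normalized signal across a fixed set of target regions. Wild-type rescue should resemble the control-guide arm.
6. For each independent replicate, compute activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).
7. Give empty vector its own score. A positive value does not by itself mean that the knockout failed.

Flag unstable or non-assembling variants and judge them against empty vector, because they may leave the relative elevated and appear partly active. Also remember that a zero score can reflect lost nucleosome contact with an intact active site.

The evidence for this baseline shift is thin, and its link to the relative is only a correlation. Step 7 tells you whether it matters in your cells. If the baselines agree, use either.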